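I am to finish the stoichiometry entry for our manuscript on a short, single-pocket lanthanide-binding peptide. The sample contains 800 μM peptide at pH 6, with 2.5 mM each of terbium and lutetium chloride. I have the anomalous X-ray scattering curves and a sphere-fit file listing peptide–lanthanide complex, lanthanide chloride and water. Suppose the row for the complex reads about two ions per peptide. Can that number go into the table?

The essential step is to see which part of which model supplies the number. The count goes wrong when aggregates of this peptide in excess terbium chloride are treated as homogeneous peptide–metal spheres. That fit has to give all the particles' excess metal to the peptide, and it lands roughly tenfold high even after a salt blank is subtracted.

My file already lists lanthanide chloride separately, and the value comes from the row for the complex. It is therefore the quantity I want, and it needs no further correction.

Does two conflict with a single pocket? It doesn't, because the peptide phase also counts ions held outside the pocket. About two is what this model gives for this peptide, so I have no reason to force it down to one.

Next I'll consider the conditions. The two metals add up to 5 mM in an equimolar mixture, within the working range of 3.2–8 mM total lanthanide for 800 μM peptide at pH 6. For terbium–lutetium mixtures, this way of fitting agrees with chemical analysis of washed aggregates. I needn't hold up the manuscript for a new pellet assay or more beamtime.

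That leaves the ordinary write-up. I'll name the three components and copy the fitting details from the file into the methods paragraph. Readers need the joint fit of the nonresonant, cross and resonant terms, along with the adjustable quantities: ions per peptide in the complex, density and volume fraction for both solute phases, particle concentration and size distribution.

In the caption I'll call the ratio a model-based estimate, as usual, since the fitted phases can compensate for one another. I'll also state that it covers the peptide phase only. The value goes into the table as it stands, at about two ions per peptide.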